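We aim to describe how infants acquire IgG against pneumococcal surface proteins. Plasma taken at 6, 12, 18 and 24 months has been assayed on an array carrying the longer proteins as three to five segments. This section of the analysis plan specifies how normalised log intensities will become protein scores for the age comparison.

A segment already high, perhaps saturated, at six months could freeze the maximum without ever losing first place. We will therefore correlate segment pairs across ages within infants, averaging over pairs and infants. Bright proteins correlating no better than unreactive ones will have their segments plotted. Wherever the leader stays flat while others change, we will average every segment's log intensity, including the leader's, at all ages. If that mean remains nearly flat, regions will also be reported separately. Because supporting evidence is sparse, these plots will govern the choice.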